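What gets left behind in a preparation may differ between the very samples being compared. I've been reading about this in biofilm assays, where bound violet dye is dissolved in ethanol and measured. Treated films can retain more dye, possibly because they are more densely attached, so their staining is underestimated despite tight replicates. Any partial recovery could do that if the samples grip the target differently.

Now for my own job.

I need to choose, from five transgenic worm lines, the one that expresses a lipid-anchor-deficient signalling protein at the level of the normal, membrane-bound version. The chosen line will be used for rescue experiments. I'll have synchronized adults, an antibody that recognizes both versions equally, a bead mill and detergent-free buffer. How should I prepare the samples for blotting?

My two versions are designed to be gripped differently. If I milled the worms and spun off debris, the pellet would be my stained vial, probably holding more of the normal protein than of the variant. The reference would read low, and I'd pick a line that underexpresses the variant. A failure to rescue might then be blamed on the missing anchor when the dose was responsible.

Keeping the spin slow won't protect me. In detergent-free worm homogenates, 1,000 rpm can be enough to make a change in distribution look like a twofold change in amount. I'll boil about 100 adults of each line and of the reference in 60 µl of SDS lysis and sample buffer, then load a quarter uncleared. To see how the versions partition, I'll spin separate homogenates, make each pellet up to its supernatant's volume, and run equal volumes beside the input. I'll choose the line whose uncleared signal matches the reference.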